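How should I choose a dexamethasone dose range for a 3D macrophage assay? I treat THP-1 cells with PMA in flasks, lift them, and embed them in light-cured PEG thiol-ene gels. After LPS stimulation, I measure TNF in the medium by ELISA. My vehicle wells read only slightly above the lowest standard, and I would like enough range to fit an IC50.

Check survival before choosing doses, because your weak signal may reflect dead cells. THP-1 macrophages matured in flasks can fare badly during radical photopolymerization, even at settings that suit monocytes. Embed untreated suspension cells instead, then give the gels 200 nM PMA for 72 hours. Wash at least twice and add PMA-free medium before dosing and stimulating.

Not every lab sees this difference, so try both orders in a few gels with live/dead staining. Once you have confirmed survival and macrophage markers, run a broad dilution series and fit TNF per viable cell.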